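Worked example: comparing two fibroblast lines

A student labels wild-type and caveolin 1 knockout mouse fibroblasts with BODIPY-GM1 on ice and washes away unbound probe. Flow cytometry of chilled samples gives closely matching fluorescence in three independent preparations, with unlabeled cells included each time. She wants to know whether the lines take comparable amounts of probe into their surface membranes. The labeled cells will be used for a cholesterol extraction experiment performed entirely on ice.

Matching fluorescence after brief labeling can mislead when the question concerns intracellular sorting. Caveolae bud slowly, and fibroblasts lacking them may accumulate glycosphingolipid in lysosomes only after sustained exposure, such as 5 µM probe for 3 hours at 37 °C followed by a 1-hour chase. Findings on that defect differ among laboratories, so anyone studying it should confirm it in their own clones.

Here the cells stay on ice throughout, and the quantity of interest is surface incorporation. Endocytosis is essentially halted, so sorting does not enter into the measurement. Ordinary cold labeling is the right assay, and warm loading would only add an unwanted internal pool.

The student should gate on live single cells and subtract each line's unlabeled median fluorescence from its labeled median. She then divides the knockout value by the wild-type value for each preparation and reports the ratios with their spread. Provided the cells are similar in size, ratios near one support comparable surface labeling. She can accept her result and proceed with the extraction.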